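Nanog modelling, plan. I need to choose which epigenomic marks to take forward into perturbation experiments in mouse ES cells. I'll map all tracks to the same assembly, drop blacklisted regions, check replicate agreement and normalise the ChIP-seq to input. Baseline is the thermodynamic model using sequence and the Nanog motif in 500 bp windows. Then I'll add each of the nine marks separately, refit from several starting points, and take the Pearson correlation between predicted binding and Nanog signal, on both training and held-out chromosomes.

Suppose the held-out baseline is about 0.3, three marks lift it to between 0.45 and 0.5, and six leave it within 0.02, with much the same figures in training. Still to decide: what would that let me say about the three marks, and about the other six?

A rise in correlation from 0.3 to between 0.45 and 0.5 takes the variance explained from about 9% to about 20 to 25%. Similar figures on training and held-out chromosomes argue against overfitting, and multiple starting points make failed optimisation an unlikely explanation for the six flat results.

One concern is that the split reflects the scoring. Pearson correlation weights extreme signals heavily, and 500 bp windows may favour sharp marks over broad domains. However, blacklisting, input normalisation and replicate checks address the main sources of spurious extremes, so the remaining strong peaks are mostly the binding that the model should predict. The window suits a Nanog site and its neighbouring nucleosomes, and broad domains still register within it. Other choices might reorder the top three, but are unlikely to erase the gap between gains of at least 0.15 and changes of at most 0.02.

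A second concern is how far prediction reaches. A mark could encourage Nanog binding, be deposited after Nanog binds, or simply share open enhancers with it. Any of these could produce the whole gain. This limits causal claims, but does not undermine choosing candidates, since the perturbations are meant to separate those possibilities.

The result would show that each of the three marks carries information about Nanog occupancy beyond the sequence model, and that this generalises to unseen chromosomes. They are the sensible ones to take forward, although they may carry overlapping information and are not yet shown to control binding. The other six add little predictive value individually, in this model and these cells. They can reasonably be given lower priority, without concluding that they have no role in combination or at a small subset of sites.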